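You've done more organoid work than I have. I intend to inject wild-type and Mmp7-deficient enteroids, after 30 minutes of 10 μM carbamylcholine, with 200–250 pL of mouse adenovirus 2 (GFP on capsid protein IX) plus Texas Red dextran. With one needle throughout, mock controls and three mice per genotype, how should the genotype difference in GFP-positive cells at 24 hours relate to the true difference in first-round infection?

It should track the true first-round difference closely, in both direction and approximate fold change.

I'd start with what makes a cell green. Incoming particles carry some GFP, but that gives faint specks at most. A brightly fluorescent cell has to be making new IX-GFP from the viral genome, so you're counting infected cells. Protein IX builds up fairly well into the cycle, and a second round would need assembly, release, entry and expression all over again. That leaves little room for spread to contribute by 24 hours. You may miss some slow cells, but that mainly lowers the absolute counts.

The tag does make me pause, since defensins act by binding the capsid and only your wild-type enteroids make mature alpha-defensins. Using the same virus in both wouldn't automatically cancel an effect on that binding. But to distort the comparison, GFP would have to block or replace the contacts that matter. The main determinants of adenovirus responses to defensins lie in hexon, penton base and fibre, whereas IX is a minor cement protein lying between hexons, and it generally tolerates fusions well. Defensins are also only about 4 kDa, and are concentrated in the lumen after secretion, so a tethered GFP is unlikely to keep them off the capsid. I wouldn't expect the tag to create or hide your difference.

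Then there's delivery. Carbamylcholine triggers Paneth cell secretion in both genotypes, so the virus meets mature defensins in one and unprocessed precursors in the other. One needle and a narrow volume range keep doses comparable, the dextran identifies successful injections, and the mocks set your autofluorescence threshold.

So count green cells per successfully injected enteroid, average within each mouse, and compare the three mice per genotype. A twofold difference in those counts would mean roughly a twofold difference in first-round infection.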